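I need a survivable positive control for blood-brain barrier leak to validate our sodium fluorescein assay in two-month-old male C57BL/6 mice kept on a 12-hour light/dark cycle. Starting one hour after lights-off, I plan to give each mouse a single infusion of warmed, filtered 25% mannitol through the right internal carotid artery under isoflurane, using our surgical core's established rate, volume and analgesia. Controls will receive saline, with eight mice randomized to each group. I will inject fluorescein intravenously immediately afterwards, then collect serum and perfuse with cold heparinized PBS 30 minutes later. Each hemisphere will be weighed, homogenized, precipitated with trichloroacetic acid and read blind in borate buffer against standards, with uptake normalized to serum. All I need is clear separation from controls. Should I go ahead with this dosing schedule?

Mannitol at 25% is about 1.4 osmolar, between four and five times plasma. Delivered through the internal carotid at the core's established rate, it should reach the right hemisphere with little dilution and shrink the endothelium enough to open the junctions. Fluorescein is under 400 daltons, so I expect a severalfold rise in uptake on that side.

The opening is brief, probably greatest in the first five to ten minutes, but injecting immediately puts peak plasma dye inside that window. Resealing before the 30 minute collection should, if anything, help retain what entered during the perfusion.

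Could dosing an hour after lights-off blur the result? Barrier transport and renal clearance vary over the day, and sixteen surgeries will span hours or several sessions. But I would expect those shifts to be tens of percent on a low baseline, against a treatment effect of hundreds of percent. Osmotic opening is a physical effect that should work at any circadian phase, and randomization spreads the drift over both groups. Moving to daytime would gain me nothing useful. Isoflurane and cannulation may cause a little leak themselves, but the saline mice share both.

Mannitol diuresis could change circulating dye, which serum normalization should largely absorb, and it could not explain a right hemisphere brighter than the left. Trapped blood could rival baseline uptake, since vessels occupy a percent or two of the brain, but perfusion removes most of it. Acid suppresses fluorescein emission, and reading in borate against standards already deals with that. Warming and filtering address crystal emboli, while the core's established volume and analgesia make survival a reasonable expectation.

With eight per group I can reliably detect a difference of about one and a half standard deviations. Even a threefold rise with 40% scatter among treated mice would comfortably exceed that, so ordinary variation in how well the barrier opens should be tolerable. I am confident of clear separation in the infused hemisphere, and I will go ahead with the schedule as written.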